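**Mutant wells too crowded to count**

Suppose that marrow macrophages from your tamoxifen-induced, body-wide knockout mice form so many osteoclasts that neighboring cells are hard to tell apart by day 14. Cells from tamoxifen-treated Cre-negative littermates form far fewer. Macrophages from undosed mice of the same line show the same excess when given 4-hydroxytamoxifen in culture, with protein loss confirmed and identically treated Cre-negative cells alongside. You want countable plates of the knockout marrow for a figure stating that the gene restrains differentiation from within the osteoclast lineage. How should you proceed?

Repeat the marrow culture, read it earlier, and keep the conclusion.

A statement like yours is at risk when it rests only on cells that lost the gene inside the animal. Such cells can form extra osteoclasts even though removing the gene from cultured macrophages changes nothing detectable. Your macrophages, however, also give the excess when they lose the gene in the dish, and the treated Cre-negative cells account for the drug exposure. The two routes agree, so the only thing left to fix is the crowding.

1. Collect marrow from knockouts and their tamoxifen-treated Cre-negative littermates at your usual interval after dosing. Keep each animal's cells separate.
2. Grow the cells for three days on non-treated dishes. Use alpha-MEM containing 15% fetal bovine serum, 1x GlutaMAX, 1x penicillin-streptomycin and 30 ng/mL M-CSF, and include M-CSF at every later stage.
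3. Replate the macrophages and expand both genotypes for the same length of time.
4. Count carefully and seed 96-well plates at 2,000 cells per well. Add 50 ng/mL RANKL, leaving some wells from each mouse in M-CSF alone.
5. Replace the medium every three days.
6. Collect supernatant and fix both genotypes on day 10, the early end of the usual 10–14 day window.
7. Stain for TRAP and count positive multinucleated cells with the genotypes concealed. Assay secreted TRAP in the supernatant, which gives you a measure that does not depend on seeing cell borders.
8. If the figure includes resorption, seed parallel hydroxyapatite wells and read them on day seven.
9. Average the replicate wells for each mouse and compare the genotypes.

Present the new counts beside your existing results from deletion in culture, and state that together they support a cell-intrinsic role in restraining osteoclast formation.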